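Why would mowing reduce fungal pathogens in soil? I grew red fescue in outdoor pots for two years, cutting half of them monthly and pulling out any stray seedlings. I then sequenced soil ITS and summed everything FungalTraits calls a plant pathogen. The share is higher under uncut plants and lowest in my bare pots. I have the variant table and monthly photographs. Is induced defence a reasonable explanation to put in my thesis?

Best answer: First find out whose pathogens these are. The label covers fungi that attack any plant, including moss, which survives seedling removal. One moss parasite, such as Eocronartium, could produce your whole pattern. Bare pots cannot settle this, because they can also differ in shade, moisture and moss.

For each variant, divide its cut-versus-uncut difference in mean relative abundance by the difference for the whole guild. Verify the identities of the largest contributors and read up on their hosts. Then rerun your models without the leading variant and any specialists on other plants, and report both effect sizes. Redo diversity too, since suppressing a dominant fungus raises evenness.

If the effect vanishes, describe it as that fungus's response. If its host is moss, you have no clear evidence of changed pressure on fescue. If known fescue pathogens carry the effect, even a single one, defence is worth testing.

Evidence for the moss explanation is thin, so score moss cover in your photographs, see whether the fungus tracks it, and sequence moss and grass separately.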